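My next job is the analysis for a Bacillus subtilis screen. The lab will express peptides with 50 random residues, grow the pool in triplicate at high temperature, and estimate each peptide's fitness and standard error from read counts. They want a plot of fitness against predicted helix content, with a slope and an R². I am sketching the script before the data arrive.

A quick fit through every peptide could show a convincing helix trend that really belongs to one group of relatives. In E. coli libraries, near-identical sequences can pass filters in every replicate, and a single family can amount to about a fifth of those kept. If relatives have similar fitness, they pull the line and shrink its interval. Whether Bacillus libraries often have large families isn't established, but clustering costs little, so it goes first in my script.

I'll compute Hamming distances, counting flank mutations too, and run single linkage at cutoffs from 6 to 29, settling where the groups stop changing. Then I'll print sequence and family totals and the family sizes.

For the slope, I'll include family as a random effect and confirm the result with each family's best-measured member. For R², I'll set w = 1/SE² from fitness, average both variables within families as Σwx/Σw, and weight each point by Σw. Since that still lets a big family weigh heavily, I'll draw the plot with one point per family, sized by its weight.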